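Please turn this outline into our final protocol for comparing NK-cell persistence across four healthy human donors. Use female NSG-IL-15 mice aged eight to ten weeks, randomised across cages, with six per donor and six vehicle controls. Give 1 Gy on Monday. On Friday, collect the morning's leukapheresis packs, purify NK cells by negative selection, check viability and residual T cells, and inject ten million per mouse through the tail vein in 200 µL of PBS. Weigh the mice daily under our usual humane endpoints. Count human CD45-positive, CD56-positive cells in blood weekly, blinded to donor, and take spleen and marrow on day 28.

I need sixty million NK cells per donor, plus some excess, which a leukapheresis pack should comfortably supply. Same-day purification avoids thawing losses, and ten million well-suspended cells in 200 µL is a reasonable injection. The four days after irradiation give me little concern, because these mice have no NK cells of their own to recover, their human IL-15 provides continuing support, and every group has the same interval.

After injection, the cells will pass through the lungs and settle partly in liver, spleen and marrow. A falling blood count could therefore reflect relocation as well as death. The day 28 tissues cover enough of that for my comparison, provided I describe persistence in the compartments sampled. The NK cells may also divide, but their net maintenance is what I want to measure.

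What about the other cells in the syringe? Even 0.5% residual T cells means fifty thousand per mouse. In an irradiated host with foreign antigens and human IL-15, they could expand considerably over four weeks, and some activated T cells express CD56. Those would land in my CD45-positive, CD56-positive gate and could make one donor's NK cells look unusually durable. Checking purity on Friday cannot tell me what grows afterwards, vehicle controls contain no human cells, and daily weights would catch only overt graft-versus-host disease. I don't know that expansion will be substantial, but it is likely to vary by donor, which is exactly my comparison.

I'll keep the thirty randomised females, 1 Gy on Monday, and Friday's purification, quality checks and injections, with daily weights under our usual endpoints. My one change is to add CD3 to the blinded weekly blood panel and the day 28 spleen and marrow panels. I'll count NK cells as human CD45-positive, CD56-positive and CD3-negative, and report the CD3-positive counts alongside them for each donor.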